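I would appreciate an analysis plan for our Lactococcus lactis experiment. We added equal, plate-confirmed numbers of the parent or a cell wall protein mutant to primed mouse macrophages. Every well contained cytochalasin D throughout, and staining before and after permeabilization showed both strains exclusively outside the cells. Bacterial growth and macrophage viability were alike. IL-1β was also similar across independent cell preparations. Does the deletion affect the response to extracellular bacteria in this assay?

Most people would start by comparing IL-1β between strains at equal input, and here that is the right choice.

It becomes unreliable when phagocytosis delivers more of one strain into the cells, as can happen with an opsonized mutant. The surplus may then compensate for reduced activity per bacterium. Your cytochalasin treatment prevented entry, and your staining verified that for both strains, so there is no internal surplus to account for.

1. Confirm that the readings fall within the ELISA's standard curve and exceed those from primed, drug-treated cells without bacteria.
2. Average the technical replicates within each macrophage preparation.
3. Subtract the parent value from the mutant value for each preparation, and calculate the mean difference and its 95% confidence interval.

If the interval is narrow and includes zero, report no detectable effect of the deletion on IL-1β release with uptake blocked. Keep that condition in the sentence, because the experiment does not address ingested bacteria, and remember that redundant stimuli could cover for the protein. No load correction is needed.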